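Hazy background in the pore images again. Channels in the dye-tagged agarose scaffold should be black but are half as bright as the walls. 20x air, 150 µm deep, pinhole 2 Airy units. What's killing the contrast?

My best bet is out-of-focus light from the surrounding gel. At 2 Airy units you collect a thick optical section, and focusing an air objective 150 µm into a watery sample adds spherical aberration, so bright gel above and below fills in the channels.

The quickest check is a z-stack from the surface down at 1 Airy unit, including a wide channel and some open buffer beside the scaffold. Subtract a laser-off image before comparing intensities, since detector offset can masquerade as haze.

- If contrast worsens with depth, or narrow channels look worse than wide ones, it's optical. Keep the pinhole at 1 Airy unit and use a water-immersion objective, ideally around NA 0.8 or higher. Use a No. 1.5 coverslip and adjust any correction collar at your imaging depth.
- If wide channels glow even at the surface, and so does buffer well away from the gel, you have free dye or shed labeled agarose. Confirm by imaging a drop of the soaking buffer against fresh buffer. Wash in large volumes, flushing the channels if possible. Agarose can retain unbound dye despite clean washes, so bleach a spot in a wall. If it recovers, dissolve your labeled stock (if not crosslinked) in DMSO, precipitate with acetone and soak in acetone overnight, then rinse, dry, recast and retest. If the glow keeps returning, suspect an unstable dye linkage.
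- If the buffer is dark but some wide, shallow channels stay bright, they may contain gel. Flow in 1 µm fluorescent beads of another color, which should enter open, connected channels but not agarose. If they're excluded, revisit the casting or template removal.

If you're stuck with the air lens, cut the scaffold and lay the cut face against the coverslip so you can image within the first 30 to 50 µm. Recover signal lost to the smaller pinhole by averaging two to four frames, and make sure the walls aren't saturated, which makes the channels look relatively brighter.

For pore measurements, you can also fill the channels with a red 2 MDa dextran and image promptly. The red-to-green ratio is often easier to segment than either image alone.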